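When a treatment acts in two places, subtraction books both effects to the one on the label.

Lake ecologists add the inhibitor BES to silence methane-making microbes. In oxygenated water it can also stimulate methane production, possibly by photosynthetic bacteria, so the difference between treated and untreated bottles understates the intended microbes' output.

Channel physiologists use peroxide to link two engineered cysteines. It can also cut the current through a lone cysteine, possibly by irreversible oxidation, making the link look too powerful. An opposing side effect shrinks an estimate, and a reinforcing one inflates it.

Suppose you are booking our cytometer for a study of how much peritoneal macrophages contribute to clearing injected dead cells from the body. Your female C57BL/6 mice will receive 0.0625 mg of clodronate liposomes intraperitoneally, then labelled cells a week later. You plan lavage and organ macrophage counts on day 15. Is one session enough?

Here too, a difference between groups will be assigned to one target, although other cells can take up the treatment. Liposomes drain into the blood and reach the liver's Kupffer cells, which also clear debris. If their loss slows clearance, you will overrate the cavity, much as peroxide overrates the link.

This dose empties the cavity of resident macrophages without overt neutrophilia, but also removes most Kupffer cells within 24 hours and apparently some omental macrophages. The liver refills with initially TIM4-negative cells, so late counts can look normal.

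Please book three sessions, with treated and control mice for each: 24 hours, day 7 and day 15. Bring lavage, liver and omentum. Gate Kupffer cells as F4/80-high and CD11b-intermediate, then report totals and the TIM4-positive fraction. To attribute clearance specifically to the cavity, also budget for a group given back purified cavity macrophages.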